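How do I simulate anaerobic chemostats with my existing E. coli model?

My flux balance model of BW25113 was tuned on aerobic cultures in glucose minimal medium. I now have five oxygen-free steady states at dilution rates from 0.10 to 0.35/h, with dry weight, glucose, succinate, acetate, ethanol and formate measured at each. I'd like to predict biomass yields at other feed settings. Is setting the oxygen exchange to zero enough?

Best answer: No, you also need to replace the ATP maintenance. Its growth-associated (GAM) and non-growth-associated (NGAM) parts were fitted to soak up whatever ATP your respiring model had left over. Together they come to around 70 mmol/gDW/h in fast aerobic growth. Fermenting cells need around 20, with hardly any dependence on growth rate. Expect the old values to depress yields at your fast end, while the error could reverse at the slow end.

With oxygen closed and the old maintenance removed, fix growth and succinate secretion for each steady state. Find the maintenance flux J that makes minimum glucose uptake match your measurement. Then fit J = NGAM + GAM × μ, taking μ as the dilution rate. Let the slope fall near zero, which rescaling the aerobic line won't achieve.

NGAM becomes the maintenance reaction's lower bound. GAM goes into the biomass reaction, with ATP, water, ADP, phosphate and protons changed together and building-block ATP retained.

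Not every lab sees this pattern, so withhold acetate, ethanol and formate and see whether you predict them.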